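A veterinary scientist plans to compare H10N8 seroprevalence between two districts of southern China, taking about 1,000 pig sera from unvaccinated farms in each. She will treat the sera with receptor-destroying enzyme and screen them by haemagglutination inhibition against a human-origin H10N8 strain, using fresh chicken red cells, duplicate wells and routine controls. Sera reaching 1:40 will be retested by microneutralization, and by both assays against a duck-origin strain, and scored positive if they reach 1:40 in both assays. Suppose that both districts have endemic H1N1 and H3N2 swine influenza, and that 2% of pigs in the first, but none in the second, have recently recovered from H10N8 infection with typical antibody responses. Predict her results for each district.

I start with what these sera contain besides H10 antibody. Many pigs in both districts will have antibodies to H1N1 and H3N2, and I can't assume any resulting error cancels, because exposure may differ and even 1% false positives would matter against a 2% signal. But haemagglutination inhibition mainly detects antibodies to the haemagglutinin head, which differs greatly among these subtypes. H3 and H10 share stalk features, so some cross-neutralization is conceivable, but stalk antibodies generally don't inhibit haemagglutination. The N8 neuraminidase is also mismatched to both endemic viruses. Reaching 1:40 in both assays by this route should be very rare.

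Pig serum also contains nonspecific inhibitors and sometimes agglutinins for chicken cells. Receptor-destroying enzyme deals with most inhibitors, and those surviving would still need to pass neutralization. Agglutinins could mask a true positive, but routine serum-only wells would reveal them, allowing adsorption with red cells and retesting.

Then I compare the test virus with whatever infected the pigs. Missed positives wouldn't cancel, since only the first district has any to lose. Still, human-origin H10N8 is essentially an avian virus that agglutinates chicken cells, and it should be antigenically close enough to regional H10N8 strains. Chicken cells may give somewhat lower titres than horse cells, and the double threshold may lose weak responders, but recently recovered pigs with typical responses should mostly clear 1:40.

I therefore expect about 20 confirmed positives per 1,000 in the first district, or perhaps slightly fewer, giving a seroprevalence near 2%, with most also reacting to the duck strain. In the second I expect none, with any occasional screening reactors failing confirmation. Her comparison should correctly show H10 exposure in the first district and no evidence of it in the second, although these assays alone do not establish the N8 subtype.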